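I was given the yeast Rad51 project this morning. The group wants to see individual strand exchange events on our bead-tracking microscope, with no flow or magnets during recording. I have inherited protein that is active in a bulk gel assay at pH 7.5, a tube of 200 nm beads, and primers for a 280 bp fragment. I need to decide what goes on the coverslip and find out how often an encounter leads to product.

The usual move would be to anchor the PCR fragment as it is, but with E. coli RecA such short blunt targets are nearly inert in this assay at pH 7.5, despite reacting in bulk. I could end up blaming good Rad51 for an empty slide.

So I'll pair a 5′-anchored 280-mer with a central 210-mer. That exposes 35 bases at either end, both complementary to the bead's strand, which probably gives the filament an easier start. I must gel-purify the hybrid, or leftover 280-mer could catch beads by annealing alone.

I'll divide wash-resistant tethers by all visits over 200 ms, then identify products against the motion of a full duplex. RecA should give stable tethers in something like 10–20% of visits, making it my positive control. I can't assume that yield for Rad51, so I'll pilot it beside protein-free and heterologous controls.

Moving the bead to the 210-mer and watching for release will test displacement. Even then, exchange might start by annealing at a tail, so I won't claim initiation inside intact duplex.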